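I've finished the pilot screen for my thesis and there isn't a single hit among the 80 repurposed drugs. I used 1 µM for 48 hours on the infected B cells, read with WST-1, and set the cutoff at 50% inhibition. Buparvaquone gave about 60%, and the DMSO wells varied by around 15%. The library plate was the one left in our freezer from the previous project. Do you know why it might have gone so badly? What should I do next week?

Most likely the screen was too stringent. Buparvaquone only reached 60%, so a 50% cutoff with 15% noise could easily miss weaker drugs, especially at 1 µM. The old plate may also have degraded, although zero hits from 80 is plausible even with good stocks. And WST-1 measures the host cells, which can keep growing despite losing much of their parasite load, so antiparasitic activity is still undetermined.

Next week, run DMSO and a fresh buparvaquone titration for 72 hours at 2,500, 5,000 and 10,000 cells per well. Fill edge wells with PBS, subtract medium-only blanks, and read WST-1 at one, two and four hours. Aim for at least 80% inhibition and variation below 10%. If the window stays narrow, try CellTiter-Glo.

Then rescreen in duplicate at 10 µM. For all 80, also count DAPI-stained parasite nuclei in at least 50 cells, calling hits at three standard deviations below DMSO whatever WST-1 shows. Check hits on uninfected cells. Meanwhile, look up the plate's history and reorder your five best performers to compare fresh against old.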